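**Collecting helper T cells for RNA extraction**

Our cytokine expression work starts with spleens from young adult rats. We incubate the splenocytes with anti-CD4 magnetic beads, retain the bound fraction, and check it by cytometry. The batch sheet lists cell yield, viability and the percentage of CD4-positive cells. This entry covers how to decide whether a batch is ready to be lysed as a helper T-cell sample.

These purity figures arise from counting anything that bears CD4. In rats, unlike mice, that includes most splenic marginal zone B cells, nearly half at about T-cell levels. Expect the beads to capture many while leaving follicular B cells behind.

1. Stain the bound fraction for CD3, CD45RA and HIS57, because CD4 cannot distinguish these populations.
2. Count CD45RA-positive, HIS57-bright cells, since their capture is predicted from staining and needs checking.
3. Sort cells positive for both CD3 and CD4 before lysis, so that the RNA comes from helper T cells.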